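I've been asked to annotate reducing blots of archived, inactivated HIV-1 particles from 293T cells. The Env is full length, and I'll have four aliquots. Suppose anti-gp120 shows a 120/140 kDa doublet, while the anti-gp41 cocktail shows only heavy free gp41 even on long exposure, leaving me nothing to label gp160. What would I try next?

That blank would come from a reagent whose reach I know for just one form. Other forms may not offer what it recognises, however well it works. Brain histologists meet this with S100B, which marks astrocytes reliably at the centre of the mouse corpus callosum but misses many farther out.

Heavy gp41 would be my well-stained centre, saying nothing about precursor. If I settled for two gp120 glycoforms, I could overstate cleavage by the upper band's whole share.

For reasons unknown, these cocktails can miss uncleaved gp160, and it can run near 140 kDa. I'll therefore pencil in "putative gp160". After checking the strain's epitope, I'll spend one aliquot on 2F5, against the membrane-proximal external region, at 2 µg/ml, beside Env-free particles and a comparable amount of known gp160. Faint specific staining of just the upper band would support the label. Another aliquot gets complete PNGase F digestion, which should yield about 60 and 90 kDa. A third goes to a GNA lectin blot, which should favour the upper band.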